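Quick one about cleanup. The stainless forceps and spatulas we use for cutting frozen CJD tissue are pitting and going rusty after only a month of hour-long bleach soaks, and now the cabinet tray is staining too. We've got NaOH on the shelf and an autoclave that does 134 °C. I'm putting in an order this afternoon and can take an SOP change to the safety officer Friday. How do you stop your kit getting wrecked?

Switch the steel from bleach to NaOH. Hypochlorite and its chloride pit stainless steel, whereas good stainless tolerates hydroxide well. I'd take this to your safety officer, based on the combined NaOH and autoclave methods in the WHO TSE infection control guidelines and the CDC/NIH BMBL:

1. Keep instruments damp until treatment, since dried tissue is harder to decontaminate. Wipe them in the cabinet and send the wipes for incineration.
2. Soak for one hour in fresh 1 M NaOH (40 g/l) in a lidded polypropylene tub. Add pellets slowly to cold water, wearing gloves and face protection.
3. Rinse well with water, collecting the soak and rinses as prion waste.
4. Autoclave in an open pan at 134 °C for one hour on a porous load cycle. The gravity displacement version is 121 °C for one hour.
5. Wash and dry promptly.

For the tray, use 2 M NaOH, keep it wet for an hour, then wipe several times with water and dry. Check for aluminium or galvanised parts first, because NaOH attacks both. Cutting in a disposable dish on a plastic-backed absorbent pad keeps most contamination off the tray.

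If local rules require bleach, keep the full 20,000 ppm available chlorine for an hour, rinse immediately afterwards, and use disposables wherever possible. Keep the bath covered and don't store it in the cabinet, as the fumes also corrode steel. Your safety officer may prefer autoclaving in NaOH, which is more stringent but needs a suitable lidded container to protect the operator and chamber.

This afternoon, order polypropylene tubs, pads, dishes, disposable scalpels, plastic forceps and spatulas, and replacement steel tools in 316 grade, avoiding plated ones. Plastic can snap on hard-frozen tissue, so you'll still want steel forceps dedicated to CJD work. Discard the pitted tools as prion waste, since pits shelter tissue and will keep rusting.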